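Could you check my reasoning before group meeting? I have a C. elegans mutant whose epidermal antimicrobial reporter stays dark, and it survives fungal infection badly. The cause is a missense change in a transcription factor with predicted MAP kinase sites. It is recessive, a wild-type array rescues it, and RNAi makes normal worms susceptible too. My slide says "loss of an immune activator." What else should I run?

That slide could have both the allele's class and the protein's default activity backward. A signal-controlled factor trapped as a repressor can be recessive and rescuable, and removing it also impairs survival because induction fails.

First, put your mutant on RNAi against that same gene, alongside wild type and empty-vector controls, and confirm knockdown. If the reporter lights up, the mutant protein was silencing it, even if survival stays poor. Then measure endogenous targets in nulls and wild type, with and without fungus. Base your claim about normal function on those animals.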